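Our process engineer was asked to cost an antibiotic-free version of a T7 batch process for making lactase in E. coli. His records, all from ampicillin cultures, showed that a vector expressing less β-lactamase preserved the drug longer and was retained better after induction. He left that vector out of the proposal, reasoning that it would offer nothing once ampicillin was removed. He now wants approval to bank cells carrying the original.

Hold the banking decision, because he may be discarding the better vector. Its advantage could survive intact without ampicillin, most plausibly because cells spend less on the marker, although that mechanism is unproven. Slower drug breakdown does not show that selection caused the improvement. Have him compare both vectors with and without ampicillin, including uninduced controls, and follow the fraction of carriers through harvest. If the weakened vector leads by a similar margin in both media, its benefit carries over to the new process. Measure lactase yield before budgeting any extra product.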